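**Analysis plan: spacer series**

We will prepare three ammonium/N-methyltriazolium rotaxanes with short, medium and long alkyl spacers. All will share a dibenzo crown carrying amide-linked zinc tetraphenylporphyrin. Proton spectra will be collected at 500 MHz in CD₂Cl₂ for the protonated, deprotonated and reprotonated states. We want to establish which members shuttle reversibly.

We predict a downfield N–CH₃ change of roughly half a ppm, because this crown reverses the conventional direction across spacer lengths. An upfield criterion would misclassify working switches.

We will calculate Δδ = δ(deprotonated) − δ(protonated), expecting approximately +1.5 ppm for the triazolium C–H, +0.7 for its adjacent CH₂ and −1.2 for the ammonium-flanking CH₂ groups. These retain their normal responses, though the positional assignment has no independent verification. Compounds showing all three changes, approximately undone by acid, will be classed as reversible shuttles. All others will be classed as unconfirmed.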